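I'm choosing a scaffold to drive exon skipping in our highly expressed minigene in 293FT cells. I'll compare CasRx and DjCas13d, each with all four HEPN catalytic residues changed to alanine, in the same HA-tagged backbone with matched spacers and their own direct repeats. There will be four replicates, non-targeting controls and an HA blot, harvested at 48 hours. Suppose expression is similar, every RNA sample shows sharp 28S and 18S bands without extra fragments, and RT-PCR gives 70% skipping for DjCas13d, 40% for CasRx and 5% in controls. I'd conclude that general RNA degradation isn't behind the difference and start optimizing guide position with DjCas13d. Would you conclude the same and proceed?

A highly expressed target is where active Cas13 would be most worrying, because abundant transcript activates many nuclease molecules and can drive collateral cleavage. Here, though, both proteins have all four HEPN catalytic residues replaced, removing the site responsible for both target and collateral cutting. Sharp 28S and 18S bands without extra fragments would agree with that. Intact rRNA alone cannot vouch for every mRNA, but together with the mutations it leaves no persuasive route to general degradation.

What else can these proteins still do? They can process their guide RNAs, since that activity is separate from the HEPN site. It is directed at the repeat, however, and would not degrade cellular RNA broadly. Giving each protein its own repeat also avoids handicapping one with a foreign scaffold.

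Could transfection, the tag or the protein load alter splicing? The backbone and tag are shared, expression is similar, and the non-targeting controls remain at 5%. Those facts argue against a nonspecific burden producing either 40% or 70% skipping. Might tightly bound protein block reverse transcription of the included isoform? Ordinary denaturing RNA extraction removes it beforehand.

PCR does tend to favour the shorter, skipped product, so the percentages may overstate absolute skipping. Both arms yield the same two amplicons, though, and a shared bias should preserve their order. A thirty-point gap that holds across four replicates is ample for choosing a tool.

Binding could also affect the stability or export of the targeted transcript, and the two proteins may differ in guide loading or preferred position. These possibilities limit claims about precisely why DjCas13d wins, or whether it would win at every site. They do not amount to general RNA degradation, and your decision requires only a scaffold that works well on this minigene. Reaching 70% before optimization would meet that requirement.

On those results, I would draw the same conclusion and start optimizing guide position with DjCas13d.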